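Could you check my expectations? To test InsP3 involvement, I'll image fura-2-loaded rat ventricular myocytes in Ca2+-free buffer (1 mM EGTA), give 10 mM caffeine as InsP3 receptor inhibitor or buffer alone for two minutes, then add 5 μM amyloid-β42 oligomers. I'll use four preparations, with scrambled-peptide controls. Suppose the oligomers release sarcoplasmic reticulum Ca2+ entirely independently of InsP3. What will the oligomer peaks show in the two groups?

If the oligomers bypass InsP3 receptors, my first thought is that blocking those receptors should leave the peak unchanged. But that requires both groups to have full stores when the peptide arrives, so I need to consider what else caffeine does.

At 10 mM, caffeine opens cardiac ryanodine receptors and empties the sarcoplasmic reticulum within seconds. Much of that Ca2+ then leaves through Na+/Ca2+ exchange. With caffeine still present and EGTA outside, the store cannot refill. Two minutes is ample for nearly complete depletion, far outweighing any effect of InsP3 receptor inhibition.

Could EGTA alone drain the controls too? I'd expect some loss, but resting rat myocytes retain their stores fairly well over two minutes, so a response should remain.

I therefore expect a clear oligomer peak in the buffer group and little or none after caffeine, with a large transient when caffeine itself is added. Scrambled peptide should do little in either group. This would look like InsP3 dependence even though the release is entirely independent of it. I'd replace the caffeine pretreatment with InsP3 receptor knockdown or an InsP3 sponge, or with xestospongin C, and use a caffeine pulse in parallel cells to confirm that store content is preserved.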